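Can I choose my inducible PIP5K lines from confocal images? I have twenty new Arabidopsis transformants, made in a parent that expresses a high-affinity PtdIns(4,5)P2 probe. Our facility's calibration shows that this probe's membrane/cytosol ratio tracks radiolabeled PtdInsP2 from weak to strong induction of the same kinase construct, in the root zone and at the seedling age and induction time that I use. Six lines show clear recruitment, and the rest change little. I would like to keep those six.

Yes, you can shortlist them from the images. The reason people hesitate is that PH(PLC) in Arabidopsis roots can miss even a very large rise driven by an induced kinase. With that sensor, or an untested replacement, a line without recruitment might be an excellent producer, and every line needs a direct lipid assay. High affinity alone would not remove the concern, and neither would a response to salt.

What settles your case is the calibration. Your probe has been checked against lipid measurements under the very perturbation you are applying, in matching material and across the relevant range. Little recruitment can therefore be read as little accumulation.

Use the facility's acquisition settings, and measure membrane/cytosol ratios in several induced and mock roots per line, with the parent alongside. Average by root, since cells within one root are not independent replicates. Keep the six if their increases repeat and their mock values resemble the parent's. You would need to revisit the calibration only if you changed something such as the probe, kinase or tissue.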